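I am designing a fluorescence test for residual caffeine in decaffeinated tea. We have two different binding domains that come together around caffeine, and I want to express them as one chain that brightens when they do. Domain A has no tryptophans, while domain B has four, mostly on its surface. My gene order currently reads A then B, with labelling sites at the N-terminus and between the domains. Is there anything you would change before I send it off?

All your tryptophans are in B, and they must contact the dye to quench it. Reorder the chain as one N-terminal dye, about eight flexible residues, B, about fifteen flexible residues, then A.

Delete the middle labelling site. Although two dyes help some antibody sensors, they may quench each other with or without caffeine and shrink your response. Extra quenching is useful only when binding releases it.

This rule rests on one other domain pair, so make both singly labelled orders if you can, and compare their ratios of saturated to caffeine-free fluorescence.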